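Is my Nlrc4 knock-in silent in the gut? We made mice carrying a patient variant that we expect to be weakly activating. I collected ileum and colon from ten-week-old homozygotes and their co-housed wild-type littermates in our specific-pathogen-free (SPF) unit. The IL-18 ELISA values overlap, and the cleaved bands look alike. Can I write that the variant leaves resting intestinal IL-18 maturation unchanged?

**Best answer:** That sentence could dismiss a real phenotype. Commensals induce enough intestinal IL-18 in both genotypes to cover a small mutant contribution, and co-housing merely gives everyone the same cover. Without microbes, wild-type IL-18 should almost disappear, while mutation-driven IL-18 can remain.

Check serum IL-18 first, since a rise would help justify several months of rederivation. Then have heterozygous embryos transferred into germ-free foster mothers and intercross the offspring. Compare homozygous and wild-type littermates kept in verified sterile isolators, alongside age- and sex-matched SPF groups.

Assay whole ileum and colon from all four groups together, normalized to protein. For each segment, test whether the mutant-minus-wild-type difference is larger in germ-free than in SPF mice. Confirm that the wild-type background fell, and require a stronger 18 kDa band before claiming more maturation.

This advice rests on one homozygous line, and your variant might need microbial ligands, which the SPF groups help you check. For now, call your result inconclusive.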